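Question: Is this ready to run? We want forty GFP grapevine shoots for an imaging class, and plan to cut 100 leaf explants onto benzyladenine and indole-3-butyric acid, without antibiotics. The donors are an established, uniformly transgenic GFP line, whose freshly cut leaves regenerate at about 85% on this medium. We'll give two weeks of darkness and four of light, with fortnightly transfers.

Best answer: You are forecasting transgenic shoots from a plain regeneration rate, so it's fair to ask whether the rate describes the material you'll use. Forecasts like this can collapse when a treatment intervenes that the original measurement left out. After Agrobacterium infection and selection, a productive grape medium may give no transgenic shoots, for reasons unknown, and the auxin's identity and dose then need screening afresh.

That requires infected tissue under selection, however, and your donors already carry the gene. You will inoculate nothing and select nothing, and your 85% applies to this very line on this very medium. Expect roughly 85 responding explants, comfortably more than you need. Cut the leaves, keep your usual hormones, and follow the dark and light schedule as written.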